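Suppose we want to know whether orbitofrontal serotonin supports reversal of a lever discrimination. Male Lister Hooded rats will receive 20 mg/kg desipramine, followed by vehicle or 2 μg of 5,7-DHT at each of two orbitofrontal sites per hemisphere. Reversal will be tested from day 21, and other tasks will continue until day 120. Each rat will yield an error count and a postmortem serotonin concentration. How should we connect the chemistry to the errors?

Collect an extra five or more lesioned rats and five or more shams on day 21, drawn randomly from the same surgery batch and treated identically. The need follows from what an assay measures.

Let L(t) and S(t) be mean orbitofrontal serotonin in lesioned and sham rats on day t. Depletion is D(t) = 100 × [1 − L(t)/S(t)]. The errors arise under D(21), whereas the tested rats supply only D(120). Substituting one for the other assumes that D stays constant. Yet D(21) is around 80, and D(120) can be near zero even in previously impaired animals.

Now write D(120) = D(21) − R, where R is the intervening recovery. A small result could come from a large R, probably through fiber regrowth, though that is unproven. It could also come from a small initial lesion. One measurement cannot determine both unknowns.

The early cohort supplies D(21) for the procedure, though not for individual tested rats. Estimate both depletions and their difference with confidence intervals. If early depletion is weak, fix the procedure. If it is strong and clearly shrinks later, retain the rats with normal terminal values.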